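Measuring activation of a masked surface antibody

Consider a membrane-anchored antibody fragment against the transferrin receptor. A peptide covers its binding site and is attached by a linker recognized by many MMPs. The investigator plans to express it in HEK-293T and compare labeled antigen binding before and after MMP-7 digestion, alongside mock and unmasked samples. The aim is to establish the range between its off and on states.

The off state can be measured only if the linker survives expression. Although often treated as protease-poor, HEK-293T produces MMP-2, -11, -15, -16 and -17 and can activate such a construct almost fully. Marimastat suppresses this incompletely, so an effective mask may still appear defective.

First test the peptide on a 3C-cleavable linker of identical length. When this version is silent and the MMP version binds without enzyme, use a host lacking all five genes. Generate it by Cas9 electroporation with three guides per gene, followed by single-cell sorting and sequencing of every target. Verify that unmasked antibody production is preserved.

Normalize binding to expression, then calculate:

Leak = (undigested − mock)/(unmasked − mock).

A successful preparation leaks no more than the 3C control and approaches unmasked binding after digestion. On a western blot, a smaller band in undigested material indicates continued cutting.

The approach rests on little evidence, and outcomes across laboratories are inconsistent. Repeat these checks for every construct, and retain parental cells wherever their measured leak is acceptable.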